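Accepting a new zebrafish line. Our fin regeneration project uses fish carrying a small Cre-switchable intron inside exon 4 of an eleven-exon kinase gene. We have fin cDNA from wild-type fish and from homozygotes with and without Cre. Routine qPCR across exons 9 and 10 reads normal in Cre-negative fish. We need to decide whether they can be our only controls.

Keep wild types too. The inserted donor can splice straight to exon 5, dropping the rest of exon 4 (B) from some transcripts before Cre and potentially all afterwards. Exons 9 and 10 remain in those defective messages.

1. Run qPCR across the B–exon 5 junction, because skipping destroys it. Express both assays as 100 × 2^(−ΔΔCt) percent of wild type. A lower B value supports skipping and, without Cre, partial impairment.
2. Confirm that B's length is not divisible by three and that its loss creates an early stop. Otherwise choose another site, since functional kinase could survive Cre.
3. Amplify from exon 3 to several later exons in all groups, and sequence even faint bands. Skipped products are wild-type length minus B.
4. Check protein after Cre where possible. Leftover distant signal fits a null if B is absent and the frame shifts.

Some insertions splice normally, and the frequency of skipping is unknown, so test each line.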